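A behavioural ecologist would naturally expect more animals to rescue an inconclusive test. Yet toads that avoid pesticide-treated sand over a day may show no preference in the first hour, when some have not even moved. Extra toads only describe that unrepresentative hour more precisely.

Extra wells are equally useless when a bacteria-bursting enzyme has a long lag. A mutant that would eventually clear a cloudy suspension looks inactive in every replicate of a run timed for the normal enzyme. Repetition cannot replace waiting.

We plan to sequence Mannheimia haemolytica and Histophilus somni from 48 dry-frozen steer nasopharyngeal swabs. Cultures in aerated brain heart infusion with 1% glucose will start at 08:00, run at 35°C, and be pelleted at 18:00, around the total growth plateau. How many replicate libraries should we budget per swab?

Every replicate would inherit one endpoint, fitted to the fastest growers, and would understate a latecomer equally. The working day is our one-hour arena test, and H. somni is our lagging mutant. Consistently poor coverage would seem to confirm that it cannot manage without CO₂ and supplements.

It can be enriched under these conditions, but peaks at roughly 14 hours, whereas M. haemolytica levels off at 8 and total 16S at 10. These figures are provisional, so settle the schedule before the budget.

1. Set up known-positive and known-negative swabs, each in 14 mL.
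2. Collect 1 mL pellets initially and every two hours from 8 to at least 16.
3. Plot species-specific qPCR by culture status, and choose the joint maximum.
4. Reschedule accordingly. For 14 hours, inoculate at 18:00 and harvest at 08:00.
5. Budget sequencing from the coverage that known positives give at that time.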